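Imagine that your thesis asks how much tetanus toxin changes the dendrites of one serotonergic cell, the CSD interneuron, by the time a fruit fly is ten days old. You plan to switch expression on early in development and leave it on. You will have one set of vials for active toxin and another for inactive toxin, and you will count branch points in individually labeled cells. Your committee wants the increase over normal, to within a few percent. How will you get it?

A difference between two groups contains whatever happened to both of them. If your control gains a few branches and your treated cells gain more, subtraction gives you only the excess, and you underestimate the increase over normal.

Why worry about a control called inactive? Because in this very neuron, expressed for most of development, it can alter branching slightly. The evidence is thin. We don't know the cause or the direction, and it could even be sampling noise, so please don't invent a correction.

Measure the baseline instead. Make one more cross, with the same driver and reporter and no toxin. Raise the three genotypes together, hide the labels, and count dendritic branch points apart from terminal ones, which can move the opposite way. Then give a confidence interval for each toxin line against reporter-only, and for one line against the other.

If you only needed to spot a tripling, two sets of vials would do. Your committee wants an exact size, so set up three.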